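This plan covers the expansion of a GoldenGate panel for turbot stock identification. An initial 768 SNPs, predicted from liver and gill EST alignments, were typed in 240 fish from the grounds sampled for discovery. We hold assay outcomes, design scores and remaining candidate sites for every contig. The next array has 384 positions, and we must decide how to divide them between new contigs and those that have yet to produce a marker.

A single yield estimate for all retried contigs would undervalue earlier failures and overvalue monomorphic ones. Failure probably reflects the oligo site, whereas monomorphism implicates reads that may underlie the contig's other candidates. Positions will therefore go first to new and failed contigs without preference, using fresh oligo sites. Monomorphic contigs will receive only leftover positions, budgeted at about 1.5 times as many assays per marker. As this allowance rests on little evidence, we will recalculate assay success and polymorphism for each history after typing the fish.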